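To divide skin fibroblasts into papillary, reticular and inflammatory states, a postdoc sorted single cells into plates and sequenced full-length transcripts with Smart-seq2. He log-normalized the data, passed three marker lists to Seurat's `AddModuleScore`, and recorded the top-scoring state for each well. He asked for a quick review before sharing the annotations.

Replace the binned controls with expression-matched ones, using Adjusted Neighborhood Scoring. Seurat's bins fit highly expressed markers badly in plate data too, so each list carries an offset that can sweep similar fibroblasts into one state.

Rank genes by mean expression across all the fibroblasts, and omit markers ranked in the first 50. For each remaining marker, find the 100 consecutive genes, skipping its own list, whose average best matches its mean. Score each cell by averaging marker expression minus control mean over the list. Only then pick the top state.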